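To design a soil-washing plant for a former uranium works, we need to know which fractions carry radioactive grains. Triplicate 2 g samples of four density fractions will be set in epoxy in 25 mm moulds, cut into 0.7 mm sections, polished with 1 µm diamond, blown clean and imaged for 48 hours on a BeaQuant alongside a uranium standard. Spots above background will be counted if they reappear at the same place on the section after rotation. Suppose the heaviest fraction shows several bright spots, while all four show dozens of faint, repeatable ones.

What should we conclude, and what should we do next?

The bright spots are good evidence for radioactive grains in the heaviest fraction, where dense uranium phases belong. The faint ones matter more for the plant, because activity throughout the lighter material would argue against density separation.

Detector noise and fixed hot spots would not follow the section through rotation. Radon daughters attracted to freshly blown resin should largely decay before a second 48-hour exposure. What else would travel with the section, and could it give counts without being radioactive? The surface faces a gas detector at high voltage, so bubbles and pits deserve suspicion, particularly when four different materials prepared alike all show similar spots.

That is as far as inference goes. Experimental evidence, still limited, indicates that surface air pockets produce faint hotspots in sections around 0.7 mm thick, probably through charging and discharge. Their rate tends to climb for several hours and then plateau, whereas uranium counts steadily from the start.

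For now, the heaviest fraction probably carries radioactive grains and the other three are unresolved. Replot the existing events for every spot, bright or faint, in two-hour bins from the beginning of the exposure. Exclude spots that drift or jump beyond counting noise, and treat sparse traces as inconclusive. Then examine the steady spots by elemental mapping to see what grains lie there, before naming any lighter fraction as a carrier.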